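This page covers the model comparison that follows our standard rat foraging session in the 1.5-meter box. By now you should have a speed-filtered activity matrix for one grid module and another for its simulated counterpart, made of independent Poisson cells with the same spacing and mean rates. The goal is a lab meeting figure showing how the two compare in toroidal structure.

1. Extract each matrix's 15,000 most active vectors and 15,000 random vectors. Neither choice is neutral, since the first reveals recorded tori and weakens Poisson ones, while the second does the reverse.
2. Sample an oscillating simulation both ways too, multiplying all rates by a common rectified cosine sum (recorded frequencies, mean one). This tests whether shared rhythms reproduce the recording's behavior.
3. Process all six subsets identically, so that their barcodes are comparable.
4. Plot them together and flag any reversal, because one rule alone can hide a real torus.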